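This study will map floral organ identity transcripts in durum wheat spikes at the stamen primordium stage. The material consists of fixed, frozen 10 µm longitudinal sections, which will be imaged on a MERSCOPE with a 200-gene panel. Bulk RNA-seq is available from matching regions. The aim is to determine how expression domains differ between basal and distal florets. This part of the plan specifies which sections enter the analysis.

Eligibility will depend on completed digestion, reduced autofluorescence and distinct nuclei. Transparency will not be required, because wheat inflorescence sections can decode well without reaching it, and demanding it could exclude every usable sample.

Autofluorescence will be recorded at 10× in the DAPI channel, under identical illumination, on three occasions. The first two will bracket a 3–8 hour photobleach in 70% ethanol before hybridization. The third will precede staining on the run day, when a high reading will trigger 3 further hours of bleaching. DAPI and PolyT staining will be verified before loading.

Clearing of the embedded sections will follow the clock. All will receive proteinase K in clearing buffer for one day at 47 °C, followed by buffer alone at 37 °C for one to four days.

Decoded sections will be compared with panel-dependent reference values of roughly 80–150 transcripts per filtered cell, 0.3% blank barcodes and a Spearman correlation of 0.6–0.7 with bulk RNA-seq. Marker locations will also be checked. Because no background threshold has been validated, we will calibrate ours against early runs.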